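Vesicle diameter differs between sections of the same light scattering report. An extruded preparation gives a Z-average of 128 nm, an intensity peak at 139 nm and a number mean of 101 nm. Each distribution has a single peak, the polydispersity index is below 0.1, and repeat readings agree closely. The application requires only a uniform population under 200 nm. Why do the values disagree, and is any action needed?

No action is needed. The three values are different averages of the same population, and the preparation comfortably meets the requirement for uniform vesicles under 200 nm.

The Z-average of 128 nm comes from fitting the correlation data to give a single intensity-weighted size, along with the polydispersity index. The intensity peak of 139 nm comes from a separate calculation that fits a whole distribution, and it commonly lies a little higher. Both favour the larger vesicles, which scatter much more light. The number mean of 101 nm is calculated from the intensity distribution by giving each vesicle equal weight, so it comes out lower. The values would coincide only if all the vesicles were the same size, and this spread is normal after extrusion.

Report the Z-average and polydispersity index, with the standard deviation of the repeats, and use the same pair to compare batches. The number mean depends on optical assumptions and magnifies small fitting errors, so it is best kept for rough comparison with counting methods such as electron microscopy.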